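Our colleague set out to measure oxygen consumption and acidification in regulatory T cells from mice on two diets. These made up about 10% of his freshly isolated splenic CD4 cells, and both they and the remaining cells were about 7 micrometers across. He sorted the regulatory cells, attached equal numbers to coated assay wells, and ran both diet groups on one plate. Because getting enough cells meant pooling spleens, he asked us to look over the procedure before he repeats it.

Sorting was the right choice. A population this rare can sometimes be assayed without purification, but only when each of its cells far outweighs its neighbors in metabolic output. Overnight cultures of adult rat dorsal root ganglia are an example. Their neurons are enormous beside the surrounding cells and can account for most of the respiration and acidification, so judging by numbers alone overstates the contamination.

The diameters settle the matter here. His regulatory cells are the same size as the other lymphocytes, and there is no reason to expect them to dominate a well in which they are outnumbered nine to one. An unsorted reading would mainly describe conventional CD4 cells, and a modest dietary effect on that majority could hide or mimic a change in the cells he cares about.

He should repeat the procedure as it stands, checking purity and viability after the sort and handling both groups alike. Rates should be normalized to cell number, with each independent pool of spleens treated as one biological replicate.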